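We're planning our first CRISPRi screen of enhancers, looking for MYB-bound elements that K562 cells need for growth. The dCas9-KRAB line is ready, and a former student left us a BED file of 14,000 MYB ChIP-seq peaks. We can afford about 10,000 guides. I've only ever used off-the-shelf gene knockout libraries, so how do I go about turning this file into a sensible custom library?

I'd target about 1,800 peaks with five guides each, leaving 1,000 guides for controls. Many enhancer guides do little, so covering more peaks thinly would lose real hits.

- Confirm the BED file's genome build, remove blacklisted regions and check for MYB motif enrichment.
- Drop peaks within 2 kb of a TSS, where KRAB can silence the promoter directly. Of the rest, keep those overlapping ENCODE K562 accessibility and H3K27ac peaks. Even at a strict FDR, distal peaks in closed chromatin may not really be bound, so they risk wasting guides.
- Rank by MYB signal and proximity, within about 100 kb, to genes K562 needs in DepMap or published CRISPRi screens. Reserve some places for strong, accessible peaks elsewhere.
- Use GuideScan2 or CRISPOR to choose guides within about 150 bp of the accessibility summit. Filter strictly for specificity, since off-target toxicity mimics hits, and exclude runs of four Ts and your cloning enzyme's sites.
- Include about 700 safe-targeting guides, 100 non-targeting guides and 200 positives against essential promoters, MYB itself and known GATA1 and MYC enhancers.

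Order an oligo pool with adapters for your guide-only vector, amplify minimally and sequence the cloned library to check evenness. Infect at an MOI around 0.3 and maintain 1,000 cells per guide in two or three replicates for 14 to 21 days. Compare against an early sample in MAGeCK, grouping guides by peak.

Before ordering, check that a couple of positive guides slow growth in your line, because dCas9-KRAB can become silenced.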